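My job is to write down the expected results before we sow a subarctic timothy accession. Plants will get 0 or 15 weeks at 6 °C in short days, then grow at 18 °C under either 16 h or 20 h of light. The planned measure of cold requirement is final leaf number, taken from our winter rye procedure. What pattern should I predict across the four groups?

My first impulse is to draw the rye graph, with fewer leaves after cold. But that is really two predictions: that the treatment changes development, and that a marker from another organism reports the change. Wherever a marker has other influences acting on it, the first can be true and the second false.

Here the marker could be low for two reasons. A shoot may have flowered early, or it may have made few leaves without flowering, possibly through stalling or putting its growth into side tillers. I should therefore expect similar counts across treatments, although some accessions do show a decline. We could easily misread that as no need for cold.

The daylength effect is something I have to know about timothy, and couldn't deduce. Northern types can require chilling at 16 h yet head without it at 20 h. Origin is only a rough guide, so I tentatively predict heads in every group except the unchilled one at 16 h.

Flat leaf counts cannot rule out a response, so I will add heading dates and the proportion heading over 100 days. I will score tillers as vegetative, elongating or generative, dissect ambiguous apices, and classify the accession separately at each photoperiod.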